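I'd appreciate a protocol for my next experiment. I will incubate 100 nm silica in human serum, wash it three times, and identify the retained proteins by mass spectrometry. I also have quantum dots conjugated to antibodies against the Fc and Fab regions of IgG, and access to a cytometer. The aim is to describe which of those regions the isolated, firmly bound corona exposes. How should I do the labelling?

Wash the particles and label them in buffer, using the same washes as for mass spectrometry. Buffer readings mislead when they are taken to predict binding in serum, where these probes can give a small fraction of the signal. Your subject is the isolated, firmly bound layer, which is exactly what washed particles present. You have no need for a depleted-serum comparison.

Divide one washed preparation between the two probes. Titrate each for an hour at 37 °C with mixing, and prepare a probe-only blank for every concentration. Adjust the scatter thresholds so that free quantum dots do not trigger events. Try the silica at 1 mg/mL first, and concentrate it further if side scatter is lost in the background. Many particles contribute to each event, so correct for losses during washing and keep the concentration the same across tubes.

Subtract the blanks and continue each titration until it levels off. Present the Fc and Fab plateaus beside your protein list as labelling of the washed corona in buffer.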